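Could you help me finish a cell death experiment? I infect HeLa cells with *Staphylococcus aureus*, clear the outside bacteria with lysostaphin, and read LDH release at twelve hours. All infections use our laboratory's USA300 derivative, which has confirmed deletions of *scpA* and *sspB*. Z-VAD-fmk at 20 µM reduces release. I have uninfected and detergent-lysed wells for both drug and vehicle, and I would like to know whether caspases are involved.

You can read this protection in the usual way, as evidence suggesting caspase involvement. The extra concern with *S. aureus* arises when the bacteria make staphopain A, a cysteine protease that promotes apoptosis-like epithelial death and is itself inhibited by Z-VAD-fmk. Your strain lacks its gene, *scpA*, as well as the gene for staphopain B. Neither enzyme is there to inhibit, so go ahead with the standard workup.

1. Subtract the matching uninfected reading from each infected reading. Calculate protection as 1 − (corrected drug LDH / corrected vehicle LDH).
2. Compare the detergent-lysed wells. Similar totals with drug and vehicle show that the compound has not simply changed cell number or interfered with the assay.
3. Repeat on at least three days with several drug concentrations, holding DMSO constant. Treat each day as one replicate, and report the mean protection with its confidence interval.
4. Plate intracellular bacteria shortly after invasion and again before lysis begins. This checks that treated cells carry a comparable burden.
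5. Address host off-targets, since Z-VAD-fmk can also inhibit cathepsins and calpains. See whether Q-VD-OPh protects, and then infect cells lacking caspases 3 and 7 alongside their parental line. If the knockout is not protected, consider other caspases as well as those off-targets.
6. Film infected cells with a caspase reporter and a membrane-impermeant dye. Activation should come before dye entry if caspases are driving rupture.
7. Add a later LDH reading to learn whether the drug prevents death or postpones it.

For now, report that Z-VAD-fmk reduced LDH release at twelve hours, consistent with a role for caspases in death caused by this strain. If the knockout and the timing agree, you can call that death caspase-dependent.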